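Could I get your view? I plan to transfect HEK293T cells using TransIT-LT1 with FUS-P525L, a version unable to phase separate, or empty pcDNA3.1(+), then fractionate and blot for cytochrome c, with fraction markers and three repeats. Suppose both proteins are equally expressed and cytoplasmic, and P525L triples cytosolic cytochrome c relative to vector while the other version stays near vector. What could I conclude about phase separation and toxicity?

Cytochrome c release responds to general cell stress, so my first thought is whether the transfection itself contributes. For that to explain your result, it would have to harm the P525L wells much more than the others. With the same amounts of DNA and TransIT-LT1, all three groups share that exposure, and this reagent is fairly gentle on HEK293T cells. Any release it causes is already in the vector baseline. The version that cannot phase separate also stays near that baseline despite being transfected and making just as much protein, so the reagent doesn't account for a threefold difference.

That leaves the comparison between the two proteins, which is the informative one. Equal expression rules out a difference in dose, and their shared cytoplasmic location rules out the inactive version simply being held in the nucleus. Your fraction markers will show whether the cytosol is free of mitochondrial carryover, and the three repeats will show how consistent the increase is.

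I'd conclude that FUS-P525L promotes cytochrome c release, and that an equal amount of cytoplasmic FUS is not enough when it cannot phase separate. That supports a requirement for phase separation in this mitochondrial toxicity, to the extent that your mutations selectively remove that property. I'd report it as a threefold rise in cytosolic cytochrome c in HEK293T cells, consistent with engagement of the intrinsic apoptotic pathway and lost when phase separation is disabled.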